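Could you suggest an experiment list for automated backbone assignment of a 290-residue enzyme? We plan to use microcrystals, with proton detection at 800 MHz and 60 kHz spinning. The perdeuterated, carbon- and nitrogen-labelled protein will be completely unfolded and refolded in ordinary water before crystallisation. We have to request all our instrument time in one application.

The usual fear is that buried amides will remain deuterated and invisible, but complete unfolding in ordinary water takes care of that.

I would think harder about the number of pieces you must put in order. Any method that collects observations under a common tag, then connects the collections by similarity, needs distinctive tags and few close matches. Both conditions weaken as more items crowd into the same range.

In the six standard carbon-matching 3D spectra, the tag is the amide peak. Where two amides overlap, the program cannot tell which CA belongs with which CO, and each carbon alone suggests several neighbours. This is probably why automation can place only about a quarter of a membrane barrel of your size, even with sharp lines. Support for that figure is limited and your crystals may behave differently, but you risk spending the whole allocation on peaks you cannot place.

Apply for the standard six plus one complete linking pair. Record (H)CANH first, then try the longer experiments briefly to estimate their duration. If sensitivity permits, take 4D (H)COCANH and (H)(CO)CACONH, perhaps with nonuniform sampling, so that each link rests on two carbons known to belong together. Alternatively, take 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect through nitrogen. Either may roughly double coverage, while more spectra may add little. Test this on your enzyme by rerunning with subsets of the peak lists, and turn to manual checking and extension when the gains flatten.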